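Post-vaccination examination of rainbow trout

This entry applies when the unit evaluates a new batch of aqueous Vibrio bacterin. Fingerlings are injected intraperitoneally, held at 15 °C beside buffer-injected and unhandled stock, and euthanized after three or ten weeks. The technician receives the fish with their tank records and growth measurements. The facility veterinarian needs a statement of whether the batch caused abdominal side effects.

This vaccine contains no oil, so pigment may well appear without adhesions. Speilberg scoring overlooks pigment below grade 5.

1. Record distension, then free fluid on opening, because lesion scores omit both.
2. Grade pigmentation and adhesions independently from 0 to 3 (none, single, moderate, extensive). Search the fat beneath the puncture, where pigment usually lies.
3. Stain injection-site, anterior kidney, spleen, liver and heart sections with martius scarlet blue, because microscopic fibrin escapes visual scoring.
4. Compare with same-day controls, because they also develop pigment and fibrin, and reference data are scant.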